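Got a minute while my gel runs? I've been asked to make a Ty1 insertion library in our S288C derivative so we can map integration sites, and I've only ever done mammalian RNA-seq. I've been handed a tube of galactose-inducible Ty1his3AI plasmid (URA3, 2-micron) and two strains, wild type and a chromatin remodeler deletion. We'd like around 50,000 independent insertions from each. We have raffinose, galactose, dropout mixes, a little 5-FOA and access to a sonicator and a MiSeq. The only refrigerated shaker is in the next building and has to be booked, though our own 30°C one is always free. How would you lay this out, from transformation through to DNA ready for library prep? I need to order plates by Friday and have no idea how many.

Order about 70 large (150 mm) SC-His plates, plus 20 standard plates each of SC-Ura, SC-His and YPD. That allows 2,000 colonies per large plate, with spares. The large ones need 1 g/L 5-FOA (buy about 5 g), because retained plasmid gives false positives and wastes reads.

Confirm both strains are ura3 and his3, ideally his3Δ200. Transform with lithium acetate, select on SC-Ura glucose, and grow several transformants overnight in SC-Ura with 2% raffinose. Induce separate cultures with 2% galactose for 24 hours at 20°C. Book that shaker, since 30°C suppresses transposition.

Allow plasmid loss overnight in YPD, then plate at 30°C. Pilot first to set each strain's volume. The His+ fraction may fall as cells divide, so include the same overnight in your pilot and plate one, three and ten times the volume you expect to need. Outgrowth also creates siblings, so collect extra colonies and count unique sites.

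Scrape, freeze some, extract DNA and sonicate to 400 bp.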